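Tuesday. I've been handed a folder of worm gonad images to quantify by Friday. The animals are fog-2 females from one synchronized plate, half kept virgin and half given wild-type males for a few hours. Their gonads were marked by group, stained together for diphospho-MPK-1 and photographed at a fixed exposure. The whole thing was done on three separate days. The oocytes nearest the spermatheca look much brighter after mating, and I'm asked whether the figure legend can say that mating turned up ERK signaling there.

Is there any reason brighter wouldn't mean more signaling here? I'd worry if I were comparing genotypes and one lacked part of the pathway. Worms without rskn-1 gain staining in the loop, although their genetics indicate less output: activated Ras is suppressed and weak mpk-1 gets worse. Possibly the missing protein both carries the signal and damps it, though that's unproven. With such a mutant I'd look at early pachytene, where premature activation is tied to small oocytes, and set up both crosses. I'd be equally wary of lip-1, since labs can't agree on what losing it does.

But these females all came off one plate. Both groups have the same genotype, with their substrates and feedback intact. What differs is the arrival of sperm, the normal trigger for MPK-1 activation in proximal oocytes, and that is just where the signal rose. I can take the stain at face value and do the ordinary quantification.

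First I'll have the filenames scrambled, although visible sperm will make the blinding imperfect. I'll check that the proximal arm is intact and unsaturated in each image. Then I'll outline the three oocytes closest to the spermatheca with the phospho channel switched off, so brightness doesn't guide my hand.

Next I'll measure mean intensity in each outline, subtract nearby background, and average the three to get one value per animal. Once the names are decoded, I'll take mated minus virgin for each day. A difference is better than a ratio because the virgin values may sit close to zero.

Last, I'll plot every animal, colored by day, and give the mean of the three daily differences with a confidence interval. If the increase holds up, the legend will say that mating activates MPK-1 signaling in proximal oocytes. The folder has everything I need.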